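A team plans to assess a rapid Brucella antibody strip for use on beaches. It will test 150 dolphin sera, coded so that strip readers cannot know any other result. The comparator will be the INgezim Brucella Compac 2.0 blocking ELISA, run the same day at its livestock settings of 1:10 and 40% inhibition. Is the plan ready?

Reader bias is dealt with by the coding. Less secure is the comparator, which is being trusted outside the species for which it was adjusted. Methods that measure prevented binding lump all causes of prevention together, so a change of sample type can create positives without any change in exposure.

In this case dolphin serum probably supplies extra blocking, whether nonspecific or cross-reactive. Whenever the strip correctly calls such a sample negative, it will be charged with a miss, and its sensitivity will be understated.

The plan needs amending. This ELISA gives false positives in roughly 7% of unexposed dolphins at 1:10, and about three times as many at 1:5. On present, slender evidence, 1:20 eliminates them without sacrificing infected animals, whereas 1:40 sacrifices some. Because that setting is provisional, the team should also judge the strip directly against culture-confirmed and known-negative sera. The comparator itself should be run with 5 µL serum and 95 µL diluent per well, at the unchanged 40% cut-off.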